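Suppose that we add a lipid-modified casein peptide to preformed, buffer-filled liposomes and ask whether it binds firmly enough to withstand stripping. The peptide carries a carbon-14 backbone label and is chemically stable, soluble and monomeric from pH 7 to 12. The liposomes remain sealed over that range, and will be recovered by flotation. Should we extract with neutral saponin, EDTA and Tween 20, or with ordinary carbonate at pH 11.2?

Alkali might be feared to spoil detection, but radioactive decay is indifferent to pH.

A subtler issue is that anything travelling with the membranes will count as bound. Unresolved neighbours inflate such measurements, much as a cell's upper membrane probably raises the tension reading attributed to its lower membrane at the outline. In mammary organelles, carbonate leaves luminal casein that can float, and saponin in a neutral, micelle-dissociating buffer is needed to clear β-casein while sparing bound αs1-casein.

That error requires enclosed or aggregated material. These liposomes contain only buffer and stay sealed, while the peptide arrives from outside as single molecules. There is no lumen to empty and no micelle to disperse.

Choose carbonate. Extract on ice for 30 minutes, float the liposomes, and report the floating share of radioactivity as carbonate-resistant binding.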